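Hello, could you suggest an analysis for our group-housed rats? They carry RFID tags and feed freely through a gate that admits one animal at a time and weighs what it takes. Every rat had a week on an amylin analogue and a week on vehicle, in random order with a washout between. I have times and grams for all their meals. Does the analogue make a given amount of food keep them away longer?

Work from each rat's accumulated fullness. Interval divided by meal size ignores food left from earlier visits and folds baseline waiting into the answer. Follow each tag from a long pause, starting at zero and updating x to max(0, √x − k × gap/2)² + grams at every meal, where gap is the preceding pause. Pick the k that best predicts held-out vehicle intervals and use it for both weeks. Fit `next_interval ~ x * treatment + (1 | rat)` within each light phase, comparing slopes and intervals at equal fullness. Amylin slows emptying, so measure that before claiming greater sensitivity.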